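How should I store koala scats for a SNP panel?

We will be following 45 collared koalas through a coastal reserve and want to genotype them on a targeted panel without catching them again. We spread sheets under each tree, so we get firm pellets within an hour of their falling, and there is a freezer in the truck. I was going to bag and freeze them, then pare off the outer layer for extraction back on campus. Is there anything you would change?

Best answer: Yes, wash them before anything is frozen. Freezing and then paring can leave well over half your loci uncalled, even with fresh scats, whereas a wash can come close to tissue.

At the tree, put one pellet in a roomy tube holding your kit's starting lysis buffer (800 µL of CD1 for PowerFecal Pro). Shake it without breaking it, because soaking alone helps little. Remove the pellet, freeze the liquid promptly at −20°C, and extract from that liquid within a month. The evidence is limited, so first check call rates on a few animals.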